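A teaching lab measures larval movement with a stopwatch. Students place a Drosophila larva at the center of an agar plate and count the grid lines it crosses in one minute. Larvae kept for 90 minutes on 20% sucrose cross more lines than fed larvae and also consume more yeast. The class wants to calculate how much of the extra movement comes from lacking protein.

Concentrated sucrose withdraws water besides withholding protein. Assuming roughly additive effects, the mean count is S = F + W + N, where F is the fed count, W the contribution of water loss, and N that of nutrition. Measuring S and F gives only W + N, and yeast intake cannot split that sum.

Now give treated larvae 15 minutes on plain water and count all three groups concurrently. If rehydration is complete, their count is R = F + N. Hence W = S − R and N = R − F. Expect R near F, implicating thirst. Yeast appetite requires its own test, with protein restored.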